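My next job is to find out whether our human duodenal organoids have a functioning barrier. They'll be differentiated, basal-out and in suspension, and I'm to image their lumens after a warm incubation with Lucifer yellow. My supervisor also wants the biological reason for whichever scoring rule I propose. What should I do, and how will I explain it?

Intact basal-out jejunal enteroids in suspension accumulate this dye, so brightness needn't mean leakage. Reports differ between labs, and duodenum needs checking.

I'll load, wash three times in dye-free medium with calcium, and track bright lumens with and without 2 mM EDTA for 30 minutes. My reason is that calcium-dependent junctions are known to hold the dye in. Entry is unexplained: BCRP pumping and brief junction opening during handling are only possibilities, and retention works with either.

If ours hold dye until EDTA, I'll score retention. If, kept in dye, they fill only after EDTA, I'll score exclusion.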